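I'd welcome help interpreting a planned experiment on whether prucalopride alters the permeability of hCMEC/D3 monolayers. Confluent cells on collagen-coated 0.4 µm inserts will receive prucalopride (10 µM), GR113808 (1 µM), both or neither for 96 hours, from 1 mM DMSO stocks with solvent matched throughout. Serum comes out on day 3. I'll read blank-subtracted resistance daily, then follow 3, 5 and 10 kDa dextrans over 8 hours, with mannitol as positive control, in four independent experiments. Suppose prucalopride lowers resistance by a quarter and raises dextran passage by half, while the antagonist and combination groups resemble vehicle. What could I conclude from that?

Let's start with the competition at the receptor. Taking rough affinities of 5 nM for prucalopride and 0.1 nM for GR113808, we have the agonist at 2,000 times its binding constant and the antagonist at 10,000 times. Agonist occupancy should fall from nearly complete to about a sixth, so reversal is plausible despite the tenfold excess of prucalopride. The stocks give us 1.1% DMSO, which is high for four days, but it is matched and cannot alone explain the difference.

Could we simply be losing cells? These monolayers have low resistance, roughly 30 Ω·cm², so we are explaining a drop of about 8. Baring several percent of the filter might do that, particularly after serum withdrawal. But the combination wells contain the same prucalopride and look like vehicle, so nonspecific toxicity should have shown up there too. We could still have a receptor-driven change in growth or survival, although that is less likely in an already confluent layer, and it would still be a receptor-mediated effect on the barrier.

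Now let's check whether the dextran gradient runs out. With a rough permeability of 3 × 10⁻⁶ cm/s, a 1 cm² insert and 0.5 mL on top, we transfer about 15% in eight hours. The smallest dextran may move faster and begin to level off, but that would shrink the difference. We can use the early slopes to size it properly, and the agreement with resistance supports a real leak.

So we can conclude that 10 µM prucalopride modestly increases the paracellular permeability of these monolayers, most likely through 5-HT4 receptors, under these solvent and serum conditions. To attribute that specifically to junction regulation, we would add nuclear counts and ZO-1 or VE-cadherin staining on the inserts. The result would not establish barrier opening in patients, whose plasma concentrations are roughly a thousandfold lower.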